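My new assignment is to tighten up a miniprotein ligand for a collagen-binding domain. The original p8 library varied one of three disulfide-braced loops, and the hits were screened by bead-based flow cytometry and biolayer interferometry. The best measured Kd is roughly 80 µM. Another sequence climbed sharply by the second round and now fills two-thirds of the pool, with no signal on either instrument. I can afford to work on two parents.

Both instruments could miss weak binding that repeated panning with avidity rewards, so two negatives don't establish a growth artifact. That abundant sequence might even mature furthest. I'll make it my provisional second parent, beside the measured binder.

I'll titrate its phage to a usable signal and try competition with the confirmed peptide. I'll also pan NNK variants of each non-cysteine position, dropping the candidate if recovery and preferences are unchanged without target. Otherwise, I'll fix its selected loop and randomize the other two separately on p8. Only improved descendants go to p3, where avidity no longer helps.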